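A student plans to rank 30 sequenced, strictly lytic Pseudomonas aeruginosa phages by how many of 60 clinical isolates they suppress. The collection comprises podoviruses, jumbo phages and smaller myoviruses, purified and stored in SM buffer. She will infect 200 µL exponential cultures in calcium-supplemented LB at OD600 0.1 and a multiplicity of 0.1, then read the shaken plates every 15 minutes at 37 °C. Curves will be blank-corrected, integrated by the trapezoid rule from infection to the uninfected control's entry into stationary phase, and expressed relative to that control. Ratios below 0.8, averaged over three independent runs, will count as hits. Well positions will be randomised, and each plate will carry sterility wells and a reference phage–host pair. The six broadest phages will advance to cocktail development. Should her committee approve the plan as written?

Dividing each curve by its own uninfected control should absorb much of the variation in growth among isolates, so I start by asking what it leaves behind. Carryover of SM buffer should be small, calcium supports adsorption, and randomised positions spread evaporation effects. Pseudomonas pigments and clumps can distort optical density, but they seem unlikely to reorder whole groups of phages. Lysogeny is not a concern with strictly lytic stocks.

The timing troubles me more. At a multiplicity of 0.1, at most about a tenth of the cells are infected initially, so visible suppression needs further rounds of infection. Starting at OD600 0.1, the control has only about three or four doublings left, perhaps four to eight hours as a rough estimate. A fast podovirus can collapse the culture early in that period. Jumbo phages often have longer latent periods and smaller bursts, so their cultures may track the control for much of it before declining.

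Would the threshold forgive that delay? A hit requires losing more than a fifth of the total area. If a culture follows the control until four fifths of that area has accumulated, even instant clearing cannot qualify. The cutoff is set by the bacterium, so faster isolates also give phages less time. Repeated runs would reproduce this bias, and one reference pair would not reveal it. Stopping early does usefully exclude resistant regrowth, but the ranking would partly measure speed and could discard broad, slow phages that would diversify a cocktail.

I would ask for revision before approval, being fairly confident that the window risks undercounting slower phages, though unsure how many of the top six would change. She should record for roughly 18 to 24 hours and count suppression in either the original window or a predefined later one. She should also check late-only hits and a sample of jumbo-phage negatives by dilution plaque assays before finalising the ranking.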